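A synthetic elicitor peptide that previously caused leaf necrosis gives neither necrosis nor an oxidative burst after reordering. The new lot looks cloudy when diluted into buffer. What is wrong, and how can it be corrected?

The new lot is most likely precipitating in your buffer, leaving too little dissolved to act. Lots can differ in counterion, residual acid and aggregation. To confirm, spin a cloudy sample at about 15,000 g for ten minutes and measure the peptide in the supernatant by HPLC, or at 280 nm if it contains tryptophan or tyrosine.

1. Redissolve a little fresh powder at about 1 mM. Use water with a little acetic acid for a basic peptide, dilute ammonium bicarbonate for an acidic one, or DMSO for a hydrophobic one. Use DMF instead of DMSO if it contains cysteine or methionine. Sonicate briefly.

2. Add the stock to water or weak buffer while mixing. Keep salt low, avoid phosphate, and stay at least one pH unit from the peptide's isoelectric point. Keep solvent at or below 0.1%.

3. Test a clear dilution series for ROS, with a solvent control and the old lot or another known elicitor, then confirm by infiltration. Freeze the stock that works in single-use aliquots.

4. If it stays cloudy, or is clear but inactive, suspect the synthesis. Compare both certificates for sequence, terminal modifications, disulphides, purity and salt form, and get an independent LC-MS check.

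If anything differs, ask the supplier to remake it to the original specification, with a solubility test in your buffer.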